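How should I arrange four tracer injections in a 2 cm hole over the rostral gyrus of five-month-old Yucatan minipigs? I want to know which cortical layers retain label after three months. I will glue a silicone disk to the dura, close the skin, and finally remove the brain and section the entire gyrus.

Best answer: People usually worry about healing dura sticking to the cortex, but your glued disk addresses that.

Months of growth do raise another question, since results get distorted when the region available for measurement moves. A DNA replication origin, for instance, looks stronger when a deletion brings the assayed point nearer its peak. In young Yucatans, remodeling bone covers the opening's lateral cortex within 1–3.5 months. Anyone imaging through it should inject medially and seek missing sites under the lateral rim.

That may well happen in your pigs, but it can only mislead someone who looks through the hole. Your sections include every site, covered or not. Spread the four injections across the opening as usual, avoid the vessels, and score the layers at all four.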